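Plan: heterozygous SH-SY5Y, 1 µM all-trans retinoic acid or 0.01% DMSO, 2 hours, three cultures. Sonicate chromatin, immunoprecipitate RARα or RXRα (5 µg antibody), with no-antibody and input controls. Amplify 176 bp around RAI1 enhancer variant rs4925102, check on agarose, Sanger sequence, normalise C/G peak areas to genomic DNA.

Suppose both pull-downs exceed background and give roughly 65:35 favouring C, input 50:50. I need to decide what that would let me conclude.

Let's imagine 65:35 turned out to be wrong and walk backwards from the trace. Sanger peaks have unequal heights, and PCR can favour an allele, but genomic DNA and input pass through the same steps. Input at 50:50 also covers copy number and gross bias in chromatin preparation.

What those controls can't see is how few molecules enter the PCR from a pull-down. Input is plentiful, whereas ChIP DNA can be scarce, and a lucky draw still gives a clean agarose band. With ten starting copies, the sampling SD is about 16 percentage points, so 65:35 is easy to get. With a hundred, it is five points. But chance picks either allele, so similar skews towards C across three cultures and both antibodies would make this unlikely. Background DNA at 50:50 would only dilute a real preference.

Next we ask what was selected. The antibody captures a chromatin fragment carrying a whole local haplotype. A nearby linked variant, or greater accessibility of that chromosome copy, could favour C without the receptor reading that base. That leaves the imbalance real but limits its explanation. Also, RARα and RXRα bind as partners, so their agreement is expected and doesn't supply two separate mechanisms.

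We can therefore conclude that, in these cells, RARα and RXRα preferentially associate with the C-bearing copy of this enhancer, by roughly 1.9-fold. That supports rs4925102 as a candidate functional variant. These receptors can occupy DNA without ligand, so a similar skew in DMSO would be unsurprising, and we would claim retinoic acid dependence only if the treatments differ. Showing that this base causes the preference, or changes RAI1 expression, would take an allele swap with binding and expression measurements.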